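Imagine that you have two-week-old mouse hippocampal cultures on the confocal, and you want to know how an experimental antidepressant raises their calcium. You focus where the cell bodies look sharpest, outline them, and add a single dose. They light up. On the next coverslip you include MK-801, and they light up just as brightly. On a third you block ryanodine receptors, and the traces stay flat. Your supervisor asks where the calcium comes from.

You can answer only for the soma, where the rise needs stores. NMDA receptors concentrate on dendrites, and they could be admitting plenty of calcium outside your outlines.

So refocus to include neurites. Measure the fractional change from baseline in neurites, somata and the whole cellular field separately, because bright somata swamp an average. Repeat your blockers across several doses, since somatic MK-801 sensitivity may emerge only at higher ones. Still negative? Neurite imaging is not a proven test, so measure ten minutes of ⁴⁵Ca uptake, subtracting matched controls. If MK-801 removes the evoked uptake, those receptors are involved.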